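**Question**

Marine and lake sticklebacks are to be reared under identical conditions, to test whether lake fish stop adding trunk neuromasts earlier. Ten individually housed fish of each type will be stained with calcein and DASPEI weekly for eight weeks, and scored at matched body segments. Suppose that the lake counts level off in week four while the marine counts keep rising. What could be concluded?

**Model answer**

An environmental explanation is the first worry, but the shared rearing conditions address it.

However, every point after the first comes from a previously labelled subject. If labelling deteriorates with repetition, a curve can flatten while the true number climbs. Treating two groups alike cancels this only if they are equally affected.

Repeated DASPEI is reported to stain stickleback neuromasts unreliably. Its cause and onset are unknown, so equal effects can't be assumed. The plateau may be real, or missed neuromasts may be making development seem to end early.

To decide, chart neuromasts in fresh fish from each population every week. Give calcein, wait one or two days, apply 0.025% DASPEI for 15 minutes, then image and retire them. Follow plates in a separate cohort using only calcein, which tolerates weekly use. Since laboratories report mixed results, also compare restained fish with stage-matched, once-stained siblings across all eight weeks. A real plateau should appear in the once-stained fish too.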